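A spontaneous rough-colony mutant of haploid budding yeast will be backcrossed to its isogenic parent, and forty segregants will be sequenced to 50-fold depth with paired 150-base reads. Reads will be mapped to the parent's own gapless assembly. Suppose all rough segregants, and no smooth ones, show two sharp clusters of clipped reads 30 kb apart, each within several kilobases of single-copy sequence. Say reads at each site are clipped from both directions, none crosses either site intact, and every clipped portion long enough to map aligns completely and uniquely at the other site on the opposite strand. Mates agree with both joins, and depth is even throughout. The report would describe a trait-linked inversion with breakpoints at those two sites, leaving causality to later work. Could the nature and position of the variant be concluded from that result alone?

An inversion destroys two old joins and creates two new ones. Against the parental sequence, reads approaching either breakpoint from either side should stop matching there and continue at the other breakpoint on the opposite strand. That is the pattern described, with mates supporting both joins. What else could produce all of it?

An inverted duplication can give opposite-strand joins, but it adds DNA and ordinarily leaves an original junction intact. In a haploid at 50-fold depth, a second copy of 30 kb would be obvious, and an intact junction would be crossed by dozens of reads. Neither appears. If the segment had moved elsewhere, its ends would join a third location, whereas these join only each other's flanks.

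Repeats concern me more, because short reads can make a new transposon insertion look like a connection to a distant copy of that element. Here, though, both sites lie within kilobases of single-copy sequence, far longer than an ordinary library fragment. Every mappable clipped portion aligns completely and uniquely at the partner site, leaving no unexplained sequence to belong to an insertion. The reference is also the parent's own gapless assembly, so I have no missing region in which to hide another copy. Had that assembly simply got the segment backwards, the smooth segregants would show the same clipping, and they do not.

Library chimeras would not recur at identical positions in every rough segregant while sparing every smooth one. Nor is perfect agreement with the trait across forty segregants credible as chance. A nearby mutation could travel with the inversion and be the real cause of roughness, particularly as single crossovers within an inversion tend to give inviable spores, but the report claims only linkage.

With both new joins read directly and both old ones absent, junction PCR or long reads would repeat what I already know. I would confidently report a trait-linked inversion at those two sites, located to within any few bases of identical sequence shared by the breakpoints.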